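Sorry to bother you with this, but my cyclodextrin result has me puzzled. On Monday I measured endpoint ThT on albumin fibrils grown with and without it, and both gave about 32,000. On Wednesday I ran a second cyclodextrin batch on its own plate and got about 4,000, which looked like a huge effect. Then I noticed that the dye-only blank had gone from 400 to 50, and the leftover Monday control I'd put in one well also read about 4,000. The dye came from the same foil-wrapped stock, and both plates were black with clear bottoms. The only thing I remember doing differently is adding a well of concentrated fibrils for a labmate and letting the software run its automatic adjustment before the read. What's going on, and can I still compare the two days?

The automatic adjustment almost certainly lowered the detector gain to keep your labmate's concentrated well on scale. Your blank and control both fell eightfold, just like the sample, so there is no sign of a cyclodextrin effect. The gain values in the two data files should confirm this.

You can compare the days by subtracting each plate's blank and expressing the sample relative to its control. Both come out at about 100%, although Wednesday's figure is approximate because it rests on one well of older material.

For a firmer comparison, read both batches together with triplicate controls and fresh dye. From then on, fix the gain so that your brightest sample sits at about 70% of the maximum, and read unusually bright samples separately.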